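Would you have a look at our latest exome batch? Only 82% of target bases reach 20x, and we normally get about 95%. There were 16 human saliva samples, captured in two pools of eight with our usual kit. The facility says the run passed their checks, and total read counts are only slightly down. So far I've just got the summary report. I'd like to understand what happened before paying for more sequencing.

My first suspect is more duplicates from low or degraded human input, since saliva contains variable amounts of bacterial DNA. The summary can't establish that, so ask for per-sample Picard HsMetrics, duplication, alignment rates and insert sizes, alongside a good batch.

- High duplication in scattered samples suggests poor input. Remake those libraries after human-specific qPCR.
- Low on-target rates or uneven coverage throughout one pool suggest a capture problem. Ask for recapture from the pre-capture libraries.
- Unequal read counts suggest poor pooling. Top up the weak samples.
- Short inserts waste bases in overlapping mates. Remake with gentler fragmentation.

Check that the target BED file and pipeline haven't changed, too. Pay for more sequencing only if duplication and uniformity look normal, because extra reads won't rescue exhausted libraries.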